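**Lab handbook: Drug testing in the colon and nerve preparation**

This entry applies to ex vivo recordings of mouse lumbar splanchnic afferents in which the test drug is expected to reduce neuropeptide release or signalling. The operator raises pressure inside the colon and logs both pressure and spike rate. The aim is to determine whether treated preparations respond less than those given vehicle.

1. Avoid relying on 100-second ramps to 80 mmHg, because they lack a detectable substance P component.
2. Before treatment, record two 40 mmHg ramps at 1 mL/h to provide a mild reference.
3. During treatment, distend at that rate to 120 mmHg, taking about 10 minutes. Substance P then drives roughly a third of the response.
4. Normalise firing above rest to the second reference's peak increase, so that groups can be compared.
5. Confirm that an NK1 antagonist reduces firing, because supporting evidence is limited and negative results are otherwise uninformative.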